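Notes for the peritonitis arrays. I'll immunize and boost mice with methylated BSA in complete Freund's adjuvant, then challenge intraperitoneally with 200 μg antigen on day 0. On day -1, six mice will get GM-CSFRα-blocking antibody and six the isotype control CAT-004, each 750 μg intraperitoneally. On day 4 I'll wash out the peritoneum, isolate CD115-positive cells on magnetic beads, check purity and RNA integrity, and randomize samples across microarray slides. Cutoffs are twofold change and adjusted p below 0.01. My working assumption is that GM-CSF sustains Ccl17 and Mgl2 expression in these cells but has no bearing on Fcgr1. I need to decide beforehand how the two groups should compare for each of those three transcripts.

The prediction first requires blockade to last from day -1 to day 4. A 750 μg dose is roughly 30 to 40 mg/kg, delivered into the compartment being sampled. Receptor-mediated clearance would have to remove nearly all of it within five days to restore signalling, which is unlikely at this dose. The equal dose of isotype control also accounts for general effects of the injected IgG.

A second consideration is that CD115 beads collect a mixture of monocytes, macrophages and monocyte-derived dendritic-like cells, whose proportions may change under blockade. Ccl17 and Mgl2 tend to be concentrated in the GM-CSF-dependent, dendritic-like fraction, so losing those cells would reinforce any reduction in expression per cell. This affects the interpretation of a decrease but not its direction. Fcgr1 could also shift through composition alone, but it is broadly expressed across monocytes and macrophages. Even removing a completely Fcgr1-negative subset would double the average only if that subset had supplied half the RNA, so a shift past the cutoff is unlikely. Lower total cell recovery would not itself reduce the signals, because the arrays compare normalized RNA inputs.

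On the working assumption, Ccl17 and Mgl2 should both be lower in the blocking-antibody group than in the CAT-004 group. If GM-CSF provides most of their support, both should fall by more than twofold and meet the adjusted p threshold of 0.01, although the assumption fixes the direction more firmly than the size. Fcgr1 should be similar in the two groups, with a ratio near one, and should not be called differentially expressed. These results would describe the CD115-positive population as a whole, with the two decreases potentially reflecting both fewer expressing cells and less transcript per cell.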